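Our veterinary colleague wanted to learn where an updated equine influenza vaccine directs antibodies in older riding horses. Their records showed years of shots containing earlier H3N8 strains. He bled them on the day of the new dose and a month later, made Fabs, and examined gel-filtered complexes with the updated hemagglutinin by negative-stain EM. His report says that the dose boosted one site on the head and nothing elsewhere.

Each Fab density in such a map comes from a single binding arm that stayed attached through gel filtration and staining. Once free Fab is removed, departures go largely unreplaced. A Fab dissociating at 0.001 per second loses over four fifths of its complexes in half an hour, and longer incubation beforehand cannot help. Memory B cells, by contrast, can be activated by weak binding through avidity. The new dose may thus have expanded antibodies that hold well only to the horses' earlier vaccine strains, which makes "nothing elsewhere" premature.

The most useful addition lies in the stable records. He should identify the earlier strains, particularly each horse's first, and express those hemagglutinins as trimeric ectodomains. Both bleeds must then meet every antigen, old and updated, in separate reactions, as the proteins are indistinguishable in stain. Regularly vaccinated horses will probably recognize the old strains already, so only a change from baseline shows boosting.

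For each reaction, he should combine about 500 µg of Fab/Fc digest with 10 µg of hemagglutinin for 16–20 hours at room temperature, gel-filter, and stain near 20 µg/mL after a uniformly brief delay. From 100,000–400,000 particles, he can estimate occupancy in side views and split neighboring sites by 3D classification. The result is the combined set of sites that gained on any antigen. Particle counts also reflect affinity and should not be presented as titers.

A gain confined to an old strain calls for a competition assay on the paired sera. If a matching monoclonal can be isolated, he should compare its Fab kinetics on both proteins, where weaker but genuine binding to the updated one supports recall. That complex can be imaged without gel filtration after an hour with a threefold molar excess of Fab.

This reasoning rests on scant human evidence, so he should begin with a few horses and retain antigens that reveal more. Meanwhile, the report should say that no other sites were detected.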